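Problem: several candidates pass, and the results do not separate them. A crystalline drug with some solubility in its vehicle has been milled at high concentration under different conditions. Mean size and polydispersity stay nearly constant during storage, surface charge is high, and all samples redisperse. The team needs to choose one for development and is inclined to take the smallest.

The likely gap is that none of these tests rules out micron-sized needles. Dynamic light scattering follows the dominant nanoparticles, while charge and redispersion concern aggregation and caking. The smallest candidate may be the worst, since finer crystals dissolve more readily and supply growing ones, particularly in heat.

To check, view redispersed, undiluted material on a wet slide at 200× and 500×. Do this when fresh and after ten days sealed at room temperature and 40 °C.

If needles over 2 µm appear in fresh material, record an initial failure and omit that batch from the storage analysis. If they appear later, reject the batch despite its steady size.

If every batch fails, try gentler milling and more steric polymer, such as hypromellose near 3%. Support for that level is limited, so rescreen, and do not treat viscosity as proof of protection.

If some stay needle-free, choose among them and verify with new preparations and the final vehicle. Until microscopy is done, write only that mean size changed little and crystal growth was not assessed.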